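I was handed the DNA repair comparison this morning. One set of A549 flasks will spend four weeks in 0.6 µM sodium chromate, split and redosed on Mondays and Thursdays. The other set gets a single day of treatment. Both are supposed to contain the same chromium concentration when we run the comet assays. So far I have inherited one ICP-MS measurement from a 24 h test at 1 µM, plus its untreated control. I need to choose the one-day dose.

My instinct is to dose higher, since trapped chromium should accumulate. But passaged A549 cells can settle near a third of their first-day level, even when redosed and growing slowly, so I cannot extrapolate upward. I'll pilot the long arm for two weeks, checking weekly for a plateau. Then I'll multiply my 1 µM test dose by chronic burden / acute test burden, both background-subtracted. That may give about 0.2 µM. The evidence for that ratio is thin, so I'll bracket the estimate at matched harvest density and interpolate.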